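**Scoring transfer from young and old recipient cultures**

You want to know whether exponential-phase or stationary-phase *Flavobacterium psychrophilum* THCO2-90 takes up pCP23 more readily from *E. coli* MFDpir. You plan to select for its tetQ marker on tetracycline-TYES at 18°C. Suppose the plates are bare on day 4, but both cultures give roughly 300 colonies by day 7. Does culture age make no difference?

**Action:** Move the comparison to a gentamicin-marked vector. Selection with gentamicin largely prevents the background that makes these tetracycline plates unreadable.

**Reason:** Late colonies look natural for a slow grower, but this pairing can give hundreds of them on tetracycline by days 6–7 with no plasmid in the donor. Similar totals could therefore hide very different transfer rates.

**Procedure:**

1. Swap the pZXL5 gentamicin marker for the tetQ coding sequence by Gibson assembly. Leave the expression signals intact and sequence the result.
2. Introduce it into MFDpir, using 100 µg/mL ampicillin and 0.3 mM diaminopimelic acid.
3. Mate each recipient culture with this donor and, separately, with plasmid-free MFDpir, for 48 hours on TYES agar at 20°C.
4. Resuspend each mating in 1 mL TYES. Plate matched densities on TYES with 10 µg/mL gentamicin and no diaminopimelic acid, and count total recipients on plain TYES.
5. Incubate at 18°C. Transconjugants take about 3–4 days, and the controls should remain clear.

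**Resolution:** Confirm clones by plasmid extraction, then choose the culture age that gives more gentamicin-selected transconjugants per recipient.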